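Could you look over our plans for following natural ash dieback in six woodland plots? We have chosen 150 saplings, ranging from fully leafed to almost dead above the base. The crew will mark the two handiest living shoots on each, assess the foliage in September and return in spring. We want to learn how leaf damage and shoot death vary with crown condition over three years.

Change how the crew picks shoots. On nearly dead saplings, the handiest will often be vigorous collar sprouts. These can suffer much less necrosis and mortality than ordinary shoots, so your sickest trees could earn your best scores.

1. Mark the terminal shoots of two reachable branches, recording shoot origin and crown dieback.
2. Count total leaves, necrotic leaves and leaf scars each September.
3. Score survival in spring, treating shoots killed by girdling below the annual growth as missing.
4. Replace dead shoots with ordinary branch shoots, and dead saplings with symptomatic ones.
5. Put shoots with more than 20 leaves in their own class. This boundary rests on limited observations, so plot both outcomes against leaf count and origin within plots and years.
6. For ordinary shoots, fit linked binomial models with tree and plot-by-year random effects. Predict necrosis from crown status and tree cover, then mortality from those variables plus necrosis probability and defoliation.

Finally, refit with the vigorous shoots restored and report how far the conclusions move.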